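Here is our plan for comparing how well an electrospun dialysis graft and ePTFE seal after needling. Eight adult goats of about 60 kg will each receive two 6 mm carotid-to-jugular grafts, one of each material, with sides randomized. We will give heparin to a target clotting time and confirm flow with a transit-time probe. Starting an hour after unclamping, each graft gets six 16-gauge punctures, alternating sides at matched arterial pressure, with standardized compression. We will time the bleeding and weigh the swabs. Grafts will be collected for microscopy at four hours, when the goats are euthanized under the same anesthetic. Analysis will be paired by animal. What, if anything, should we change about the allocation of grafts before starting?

Each goat receives both materials, with sides randomized and punctures alternated. Bleeding after needling depends heavily on anticoagulation, platelet function and pressure, all of which vary between animals. With only eight goats, pairing is an efficient way to remove that variation, so the allocation looks right.

For this design to give a misleading result despite good surgery, the two grafts would most plausibly have to interfere with each other. Two 6 mm arteriovenous shunts can take a substantial share of cardiac output, lowering systemic pressure and diverting carotid blood from the brain. In a survival experiment, cardiac load and neurological injury would deserve considerable weight. Here the animals are large, supported under anesthesia and euthanized at four hours. Acute hypotension remains possible, but it would affect both materials, and punctures are already matched for arterial pressure. One graft per goat would sacrifice the pairing to avoid a manageable problem.

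Compressing one graft could briefly alter flow through the other, but sequential punctures with standardized compression should make that effect small and symmetrical. Heparin will wear off during testing, although dosing to a clotting time and alternating sides should spread the drift across both materials. Any consistent anatomical difference between left and right is covered by randomization.

The first graft implanted could have longer contact with blood, allowing more fibrin to accumulate in its wall. That would bias the comparison if one material always went in first, but with a routine surgical side order, randomizing sides also randomizes implantation order. The six punctures are repeated observations on one graft, and the analysis by animal already respects that. The absence of tissue incorporation limits the conclusion to immediate sealing, which no reallocation would alter.

I would change nothing about the allocation and proceed with one graft of each material per goat, randomized by side and analyzed in pairs. My one precaution would be to repeat the transit-time reading with both grafts open just before needling, so that a narrowing anastomosis is not mistaken for a material effect. I am confident that the design suits this acute comparison.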